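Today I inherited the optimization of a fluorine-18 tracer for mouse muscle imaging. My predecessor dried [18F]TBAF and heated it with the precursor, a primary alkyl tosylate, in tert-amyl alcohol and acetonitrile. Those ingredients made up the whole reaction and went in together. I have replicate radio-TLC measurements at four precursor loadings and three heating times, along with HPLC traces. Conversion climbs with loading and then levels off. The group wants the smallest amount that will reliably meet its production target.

A rushed answer would pick the highest conversion in the table, spending extra precursor for a gain that may be only scatter and ignoring decay during longer heating. I need the lowest loading that delivers enough activity consistently.

Can I trust the curve itself? I would doubt it if this were an aryl boronate labeled with Cu(OTf)2(py)4 in alcohol and dimethylacetamide. In that chemistry, combining everything at once can roughly halve conversion at low loading. I would stir copper with the dried fluoride for five minutes at room temperature and add boronate last before judging how much was needed.

Our precursor, though, is an alkyl tosylate. Fluoride displaces the leaving group directly, with no copper and no transmetalation, so that concern has no basis here. I'll use the measurements as they stand.

1. I'll check that base, volume, temperature and drying were consistent across runs, so that the differences reflect loading and time.
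2. For every trace, I'll divide product counts by total lane counts, then calculate the mean and spread for each condition.
3. At each loading, I'll choose the heating time t, in minutes, with the largest value of conversion × 2^(−t/109.7).
4. I'll select the smallest loading that clears our target with room for ordinary variation. If the low loadings miss it, using more precursor is reasonable up to the plateau.
5. I'll turn that into a weighing instruction using mg = µmol × molecular weight / 1000.
6. I'll confirm the radioactive peak by co-injecting the nonradioactive reference, and check that HPLC separates it from leftover tosylate and any hydrolysis or elimination products.
7. I'll repeat the full preparation at that setting and measure isolated yield, because the plates say nothing about losses during purification.

If those batches supply enough activity, I'll recommend that amount and keep the existing order of addition.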